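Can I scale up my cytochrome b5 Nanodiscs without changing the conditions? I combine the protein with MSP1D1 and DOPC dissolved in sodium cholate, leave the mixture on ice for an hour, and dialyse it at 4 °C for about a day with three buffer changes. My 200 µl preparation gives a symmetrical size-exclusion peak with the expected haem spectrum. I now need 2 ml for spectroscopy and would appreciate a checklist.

Yes, keep your conditions, including the cold room.

Temperature deserves a second look when methyl-β-cyclodextrin is used to remove detergent. In that case, DOPC forms fewer, less uniform discs in the cold even though it remains fluid, probably because detergent capture outruns lipid exchange. Those reactions are best held at about 30 °C for 10–15 minutes and chilled afterwards.

Your cholate leaves through a dialysis membrane over many hours, so that sudden capture never occurs. DOPC is above its phase transition at 4 °C, and your symmetrical peak gives no sign of trouble. You can scale up as usual.

1. Multiply every amount by ten, keeping the concentrations of cytochrome, scaffold, lipid and cholate unchanged.
2. Dissolve the dried lipid completely in cholate buffer. The solution should be clear before you add either protein.
3. Combine the components and leave them on ice for an hour, as before.
4. Load the mixture into rinsed tubing or a cassette with the same cutoff as your small preparation. Choose one with plenty of membrane area, since a thicker sample loses detergent more slowly.
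5. Dialyse at 4 °C with gentle stirring against at least 1 litre of detergent-free buffer. Make your three changes, and allow an extra overnight exchange if the sample is much thicker than before.
6. Recover the sample and centrifuge it cold to remove aggregates.
7. Run size exclusion cold without detergent. Split the sample across injections if needed, because an excessive load volume broadens peaks by itself.
8. Follow absorbance at 280 nm and at the haem Soret band, near 413 nm for the oxidised protein. Confirm on a gel that cytochrome and scaffold coelute, and pool the centre of that peak.

Finally, overlay the new trace and spectrum on the old ones. If the peak has broadened, check the column load, the lipid amount and the completeness of dialysis first.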